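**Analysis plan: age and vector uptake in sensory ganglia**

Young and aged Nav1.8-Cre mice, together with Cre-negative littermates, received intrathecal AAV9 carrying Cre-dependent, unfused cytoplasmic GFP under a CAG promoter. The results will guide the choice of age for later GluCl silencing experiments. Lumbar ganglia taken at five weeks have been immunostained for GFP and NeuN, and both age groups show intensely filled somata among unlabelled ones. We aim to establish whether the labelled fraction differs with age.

We will score the existing antibody images. In situ hybridisation would be preferred if protein per neuron were too low to classify cells, as can happen when the tag is attached to GluCl. This vector makes plentiful unfused GFP, so that difficulty is absent.

An observer blinded to age will apply one background-derived threshold to at least 300 NeuN-positive neurons per animal. We will report the difference in mean GFP-positive percentage between ages, with its confidence interval, treating each mouse as one replicate. The injected Cre-negative littermates will provide the leak estimate.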